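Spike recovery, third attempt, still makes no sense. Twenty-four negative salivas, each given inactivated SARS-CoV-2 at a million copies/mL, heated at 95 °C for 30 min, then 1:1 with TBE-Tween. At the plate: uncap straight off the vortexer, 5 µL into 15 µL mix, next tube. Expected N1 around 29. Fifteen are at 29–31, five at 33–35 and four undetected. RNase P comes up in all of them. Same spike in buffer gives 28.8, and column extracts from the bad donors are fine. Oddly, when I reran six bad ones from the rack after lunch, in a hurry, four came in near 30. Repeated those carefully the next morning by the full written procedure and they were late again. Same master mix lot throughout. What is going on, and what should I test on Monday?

You're most likely pipetting inhibitory debris by sampling straight off the vortexer. The hurried tubes had settled over lunch and presumably weren't vortexed again, whereas the written procedure stirred everything back up. Their recovery argues against RNA degradation, and RNase P can mask inhibition because the debris carries plenty of human DNA.

The runner-up is mucus or foam causing short transfers, which slow pipetting and a brief spin should help.

Settling and spinning don't help in every lab, so check both on Monday. Use the six bad donors, two good ones and the buffer spike:

1. Spike, heat and dilute as usual, then split each three ways.
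2. Sample one straight after vortexing, one after standing upright for at least 5 minutes (and again at 30 to 60), and one after about 2 minutes at 2,000 × g. Take the last two from the top, run duplicates and check each tip fills.
3. Vortex the settled and spun tubes again and resample. If N1 goes from about 30 back to late, you have your answer.
4. Run the vortexed material diluted 1:4 too. It should be two cycles later, so an unchanged or earlier Cq indicates inhibition, though dilution won't reliably rescue samples.

If it works, write "settle (or spin), sample the top, do not remix, even between wells" into the procedure. Check it on real positives if possible, since cell-associated virus may pellet differently from your spike. Some donors may still fail despite normal RNase P. For those, use columns, or try proteinase K before heating and recheck spike recovery.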